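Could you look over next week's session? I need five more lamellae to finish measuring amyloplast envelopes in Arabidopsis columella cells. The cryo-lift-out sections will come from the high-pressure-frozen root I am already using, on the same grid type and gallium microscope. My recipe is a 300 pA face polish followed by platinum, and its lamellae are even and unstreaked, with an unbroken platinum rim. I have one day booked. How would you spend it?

I would spend it repeating your recipe. The deciding detail is that it already gives you an unbroken rim and unstreaked lamellae from this very root on this microscope.

I would advise differently if you were getting curtains, the lines along the milling path that a low-current polish on uncapped root sections can fail to prevent. Then it would be worth laying organometallic platinum over the tops, polishing at 1 nA and coating the faces last. That does not turn out alike in every lab, so you would compare it with sections given the same polish before the cap. Your lamellae leave those additional steps nothing to repair.

In the morning, cut and attach your five sections, along with a spare or two in case of transfer losses. Polish at 300 pA and apply your normal platinum coat. Use the afternoon to thin them to the same target as the rest of your dataset. Then screen them by cryo-TEM as you always do, and collect the remaining amyloplast tomograms.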